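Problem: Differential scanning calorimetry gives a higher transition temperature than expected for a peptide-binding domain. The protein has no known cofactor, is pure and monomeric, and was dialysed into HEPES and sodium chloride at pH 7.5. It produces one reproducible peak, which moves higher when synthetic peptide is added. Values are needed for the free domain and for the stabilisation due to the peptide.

Compare untreated samples with Chelex-treated protein, buffer and peptide before assigning either value. Proteins with no known metal site can still gain stability from stray metal, and dialysis may leave it bound. The peptide can bring its own, since a 0.1 mol% impurity in 10 mM ligand supplies 10 µM metal. A clean peak excludes neither source.

Reserve half of each solution. Equilibrate washed resin in assay buffer until the pH is steady, then gently mix the remaining halves separately with about 50 mg per mL for an hour. Remove the resin, use metal-free plastic, and recheck pH and concentration. Scan treated and untreated protein, with and without peptide, in triplicate at matched concentration and scan rate, against the corresponding buffer.

A drop clearly beyond replicate scatter points to metal. Confirm that 1 mM EDTA mimics it, retreatment adds nothing, and one equivalent of the suspected metal raises Tm again. Report the treated baseline and Tm(treated, with peptide) − Tm(treated, alone).

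If neither chelator changes Tm, exchangeable metal is an unlikely cause. Bound organic ligands survive chelation, and disulfide-rich domains can be very stable unaided.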